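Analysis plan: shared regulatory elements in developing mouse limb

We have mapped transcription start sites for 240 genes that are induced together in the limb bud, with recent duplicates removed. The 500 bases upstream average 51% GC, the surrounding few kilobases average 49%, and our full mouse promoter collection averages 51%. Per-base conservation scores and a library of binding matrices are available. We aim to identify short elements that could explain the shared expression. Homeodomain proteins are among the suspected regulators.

The target promoters, their surroundings and the full promoter collection all lie within two percentage points of GC content. Background choice becomes a serious concern when targets are unusually AT-rich. A model fitted to such DNA treats short AT-rich sites, including homeodomain sites, as unsurprising, so discovery also needs a genome-wide promoter background. These limb promoters have no such skew, and we will use one local background as usual.

We will run MEME on the 200 bases upstream of each start site, extend to 500, and repeat with the strongest motif masked. We will then scan with the resulting candidates and the known matrices, checking that established promoter elements are recovered.

Each motif will be assessed for an excess over an equally long adjacent upstream window, enrichment over dinucleotide-preserving shuffles, and greater conservation than other promoter bases. We will correct for the number of motifs and prioritize those supported by all three tests. Site positions will be plotted before any candidate is dropped, because broad windows can conceal narrow peaks.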